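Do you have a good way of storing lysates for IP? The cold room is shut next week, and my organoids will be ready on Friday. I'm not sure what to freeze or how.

I'd freeze the organoids as dry pellets on Friday and lyse them on the day of the IP. Complexes generally keep better that way than in detergent lysate, and pellets last for months at −80 °C.

1. Do any treatments first, then collect the organoids in ice-cold PBS, using tips and tubes rinsed with 1% BSA so they don't stick.
2. If they are in Matrigel, dissolve it in Cell Recovery Solution for 30 to 60 minutes on ice, since leftover matrix adds background and inflates the protein assay. For short-lived phosphorylation, use quick cold washes with phosphatase inhibitors instead.
3. Spin at 300 g for 5 minutes at 4 °C and wash twice in cold PBS.
4. Split into one tube per IP, aiming for 0.5 to 1 mg of protein each, which often means pooling several wells. Freeze a small extra pellet for checking yield.
5. Remove all liquid, snap-freeze in liquid nitrogen or on dry ice, and store at −80 °C.
6. When you're ready, add cold lysis buffer straight onto the frozen pellet. Use your usual one, or 50 mM Tris pH 7.5, 150 mM NaCl and 0.5 to 1% NP-40 with fresh protease and phosphatase inhibitors. Leave for 30 minutes on ice, pipetting occasionally, and clear at 16,000 g for 10 minutes.

Freezing lysate is also fine for a simple IP or a sturdy complex, and lets you measure protein beforehand. Include 10% glycerol, snap-freeze cleared single-use aliquots, and spin again after thawing. Either way, handle all the samples you'll compare identically.

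If your interaction is known to be fragile, use fresh material, as you don't actually need the cold room. A rotator in a fridge works, as does 2 hours on ice with a gentle flick every 10 to 15 minutes. Just remember to move your buffers, beads and antibodies out before it shuts.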